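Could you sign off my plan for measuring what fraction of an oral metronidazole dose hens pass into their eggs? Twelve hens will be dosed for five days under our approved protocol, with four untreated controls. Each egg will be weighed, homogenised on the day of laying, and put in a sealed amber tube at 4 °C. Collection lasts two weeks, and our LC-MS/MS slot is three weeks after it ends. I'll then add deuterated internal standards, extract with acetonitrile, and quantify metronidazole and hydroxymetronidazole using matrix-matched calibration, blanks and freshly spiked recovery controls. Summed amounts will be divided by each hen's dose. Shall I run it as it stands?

Where could drug go uncounted between hen and instrument? Excreted drug rightly stays out of the numerator. Could collection end too soon? Yolks laid down during dosing keep appearing for days, but two weeks should capture most of that tail. Homogenising the whole egg deals with unequal partitioning between yolk and white. Sealed amber tubes limit evaporation and light damage.

What happens inside those tubes? Each homogenate waits three to five weeks at 4 °C. Is it as well protected as an intact egg? No. Mixing in yolk supplies iron and nutrients and weakens the white's antimicrobial defences. Bacteria introduced at cracking can grow in the cold and use up the oxygen. That matters because metronidazole's nitro group is readily reduced by microbes when oxygen is low, and reducing components of the egg might contribute. Would measuring hydroxymetronidazole recover the loss? It would not. That metabolite comes from oxidation, and it carries the same vulnerable nitro group.

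Would your controls reveal this? The deuterated standards go in after storage, so they correct only for extraction and ionisation. Fresh spikes and matrix-matched calibrants also skip the wait. Every quality check could pass while the samples read low. Which eggs would suffer most? The earliest wait longest, and they include the dosing-period eggs that probably carry most of the drug.

So I would not sign it off as it stands. I can't say how much would disappear, but I consider underestimation a substantial risk, and you could not correct it afterwards. Freeze weighed aliquots on the day of laying, ideally at minus 80 °C, and thaw them only for extraction. Also spike blank homogenate with both analytes when collection begins, store it alongside the samples, and compare it with fresh spikes at analysis. With those changes, I expect the design to work.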